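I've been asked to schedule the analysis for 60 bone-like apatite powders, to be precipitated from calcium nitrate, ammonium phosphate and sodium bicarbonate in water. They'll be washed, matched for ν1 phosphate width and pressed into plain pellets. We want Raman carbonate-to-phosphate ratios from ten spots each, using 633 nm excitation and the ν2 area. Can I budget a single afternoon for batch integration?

The obvious objection is that relative ν2 area changes with crystallinity, but matching the ν1 widths takes care of that.

What makes me pause is assigning a whole window to one component. That fails whenever something else in the specimen scatters there, because the integral includes both. In bone, the organic matrix puts a shoulder near 393 cm⁻¹, swelling the phosphate area and depressing this very ratio. For bone I'd need time to fit 375–500 cm⁻¹ with four phosphate Gaussians and an organic one, then sum just the four.

But what could make that shoulder here? The ingredients are three inorganic salts and water. However bone-like the crystals are, they will never have met collagen, so the envelope belongs to the mineral.

I'll book the afternoon, integrate 375–500 cm⁻¹ above a straight baseline, and average the ten ratios for each pellet.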